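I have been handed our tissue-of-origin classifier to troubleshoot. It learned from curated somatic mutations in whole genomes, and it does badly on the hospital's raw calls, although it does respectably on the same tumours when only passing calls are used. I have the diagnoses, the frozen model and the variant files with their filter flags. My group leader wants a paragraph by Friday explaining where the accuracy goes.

Writing "general noise" could hide a single recurring artefact whose removal closes perhaps four-fifths of the gap. That figure is thinly supported, so I will measure ours. Within each tumour type, I will compare trinucleotide spectra of failed, passing and training calls, then check classes inflated across types for nearby repeats. I will drop each suspect's failed calls alone, leave every other failure in, and rescore. The accuracy gained, divided by the gap between raw and passing calls, gives its share. I will confirm the winner on held-out tumours before writing.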